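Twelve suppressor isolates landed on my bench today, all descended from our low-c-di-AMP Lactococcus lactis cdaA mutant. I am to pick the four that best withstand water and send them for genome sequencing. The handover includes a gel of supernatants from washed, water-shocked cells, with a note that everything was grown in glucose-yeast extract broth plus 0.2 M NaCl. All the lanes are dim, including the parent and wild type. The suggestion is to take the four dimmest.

I can't select for recovery on a gel where the parent already looks healthy. Growth with 0.2 M NaCl can protect these cells even after the salt has been washed away, so the dimmest lanes may reflect nothing more than loading. I could end up sequencing isolates that are still fragile.

I'll keep the stocks and starters in GM17, but it won't do for the final culture, because it can hide the defect too. All fourteen strains will go 1:100 into glucose-yeast extract broth without NaCl and grow to about OD600 0.5. A salted culture of the parent will serve solely as a rescue control. Then I'll repeat the washes, resuspend in 100 µL of water, spin within a minute and load 20 µL of each supernatant.

The parent must be clearly brighter than the wild type before I choose anything. If it isn't, I'll look for DNA in the washes and test another medium. Once it is, I'll send isolates that repeatedly resemble the wild type, without trying to rank small differences.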